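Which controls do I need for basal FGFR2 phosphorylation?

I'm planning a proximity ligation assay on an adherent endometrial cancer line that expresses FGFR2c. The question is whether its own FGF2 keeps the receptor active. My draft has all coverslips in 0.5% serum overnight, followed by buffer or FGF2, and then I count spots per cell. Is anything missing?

You are missing coverslips that stay in 10% serum. Overnight starvation can sharply reduce both endogenous FGF2 and basal receptor phosphorylation in this kind of cell. Added FGF2 still produces strong activation, so your control would give no warning.

This is established for one endometrial line in flat culture. Results aren't uniform across labs, and FGF signaling can continue without serum in rhabdomyosarcoma and drug-resistant lung cancer cells, so test your line as follows.

1. Seed two matched sets. Keep one in 10% serum, and give the other 16 hours in 0.5%.
2. Divide each set among vehicle alone, 10 ng/mL FGF2 plus vehicle, 300 nM infigratinib alone, and FGF2 plus infigratinib. Put 5 µg/mL heparin sulphate in all four, and treat for 30 minutes.
3. Fix the cells and run the assay. Subtract each infigratinib count from its matching vehicle count, since only signal removed by the FGFR inhibitor should count as activation.
4. Stain additional coverslips from both sets for FGF2, with no ligand added.
5. Compare basal signal and FGF2 between the sets. Judge the positive control in starved cells, because phosphorylation in full serum can already be too high for added FGF2 to make a visible difference.

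If ligand and signal fall together, the loss of FGF2 is a likely explanation, though you might instead have withdrawn an activator present in serum. To investigate the source, compare a verified FGF2 knockdown with a non-targeting control in 10% serum. A drop that added FGF2 reverses supports an autocrine loop. Without a drop, leave the source open, as leftover FGF2, another ligand and serum all remain candidates.

When neither set has basal signal, confirm that added FGF2 worked and report none detected. When signal and FGF2 both withstand starvation, use low serum. When starvation reduces the signal, run the project in full serum.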